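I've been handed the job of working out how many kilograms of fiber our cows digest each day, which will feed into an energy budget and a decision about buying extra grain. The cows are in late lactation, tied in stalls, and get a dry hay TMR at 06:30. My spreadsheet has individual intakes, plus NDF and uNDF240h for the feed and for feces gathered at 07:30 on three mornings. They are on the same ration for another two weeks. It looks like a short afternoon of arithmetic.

Digested fiber is NDF intake times fractional digestibility, so I need a digestibility that represents the whole day. With dry matter concentrations, that fraction is 1 − (diet uNDF240h / fecal uNDF240h) × (fecal NDF / diet NDF).

But these feces were taken one hour after feeding. Fecal marker tends to be lowest during hours 0–4 and doesn't peak until around hour 12. All three mornings probably understate digestibility, perhaps by one to three points. For a cow eating 8 kg of NDF, I would miss about 0.1–0.2 kg of digested fiber daily, undervalue the ration's energy, and perhaps recommend unnecessary grain.

That range is too loose to use as a correction, so I'll resample. I'll collect at 14:30, hour 8, for three days and pool equal dry weights by cow. If afternoons don't work, I'll average 18:30 and next-day 06:30 samples.

The timing evidence is thin, so I'll also make three-hourly, full-day composites for several cows and move my hour if the differences all point one way. Until then, I'll mark the budget as probably low.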